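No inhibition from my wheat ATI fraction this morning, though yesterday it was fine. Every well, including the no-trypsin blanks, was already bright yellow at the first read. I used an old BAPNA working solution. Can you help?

Your old BAPNA has most likely hydrolysed, either in storage or through trypsin carryover. Yellow blanks mean the p-nitroaniline was probably there before you started, so this run says nothing about your ATI fraction.

1. Read the old solution alone at 405 nm beside fresh substrate, which should be almost colourless. If the old one is yellow, discard it.
2. Make a new stock in dry DMSO at about 20 mg/mL, then dilute to 1 mM in fresh buffer warmed to 37 °C, mixing as you add it to prevent precipitation. The usual buffer is 50 mM Tris, pH 8.2, with 20 mM calcium chloride.
3. Before using a whole plate, follow four conditions for ten minutes: substrate alone, substrate with ATI, substrate with trypsin, and all three. Preincubate the ATI and trypsin for 10 to 15 minutes, and compare slopes.

If fresh substrate alone turns yellow, suspect trypsin in the buffer or reservoir and replace both. If only the ATI blank rises, the fraction contains a protease, either its own or carried over, so try an untouched aliquot. If the blanks stay flat but inhibition is still missing, check the trypsin dilution and run soybean trypsin inhibitor as a positive control.

Keep the DMSO stock in dark aliquots at −20 °C, make working solution daily, and give trypsin its own reservoir.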